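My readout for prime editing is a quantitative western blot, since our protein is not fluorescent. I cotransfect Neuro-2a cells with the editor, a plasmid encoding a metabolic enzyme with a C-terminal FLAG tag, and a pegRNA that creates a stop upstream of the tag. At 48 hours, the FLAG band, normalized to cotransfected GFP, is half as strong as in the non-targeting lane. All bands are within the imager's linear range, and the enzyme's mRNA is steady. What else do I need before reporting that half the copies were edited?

You need one more lane and a sequencing run. Even a perfectly linear blot counts every cause of protein loss, and recruiting a nickase to the plasmid may weaken the band without changing a base. Steady mRNA is compatible with that effect, while your present control never sends the enzyme to the gene.

For the new lane, transfect your pegRNA with Cas9 H840A that lacks the reverse transcriptase domain. Repeat your two existing conditions beside it, and split each 48-hour harvest between lysate and DNA.

After normalizing to GFP, divide the nickase band by the non-targeting band and subtract the result from one. This is the background for your construct, for which no standard correction exists. One minus the editor band over the nickase band approximates the loss tied to editing. Treat this as an untested estimate that requires equal background from both enzymes, effects that multiply, and no FLAG signal from edited copies.

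Check it against deep amplicon sequencing across replicates. Publish exact-edit reads over total aligned reads as your efficiency, and give indels separately.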